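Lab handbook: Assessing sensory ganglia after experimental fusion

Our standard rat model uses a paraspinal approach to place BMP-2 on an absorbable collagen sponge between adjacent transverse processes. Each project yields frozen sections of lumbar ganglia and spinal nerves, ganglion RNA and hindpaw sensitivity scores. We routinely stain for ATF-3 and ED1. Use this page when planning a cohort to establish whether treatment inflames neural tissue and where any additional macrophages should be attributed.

1. Allocate rats to operation only, vehicle sponge and BMP-2 sponge, and expose the spine identically in all three. This decision matters most, because a sponge containing just buffer can cause macrophages to collect in neural tissue that it probably does not reach physically. Only the implant-free operation lets you see that contribution.

2. Bank naive or contralateral tissue as well. It defines resting levels, although it cannot show what operating does.

3. Take samples at approximately one, three and seven days. Injury markers respond first, drug-driven inflammatory transcripts can peak in the middle, and macrophages may stand out only at the end.

4. Express ED1-positive cells per square millimeter in ganglion and nerve. Homogenate CD68 mRNA may fail to resolve a real change in cell number.

5. Tabulate three effects per measurement, so that each component gets its own estimate. Surgery equals operation only minus resting level. Implant equals vehicle sponge minus operation only. Added drug equals BMP-2 sponge minus vehicle sponge.

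6. Never use ATF-3 to assign a cause to ED1 staining. Neurons can express it just as strongly after an implant-free operation that leaves fewer macrophages behind. Equal ATF-3 with unequal counts means that injury alone falls short as an explanation.

7. Consult the sensitivity scores and inflammatory transcripts before describing damage. Accumulation after pain has faded, without inflammatory gene enrichment, may represent cleanup or healing.

8. Qualify older cohorts that lack operation-only animals. Where both sponge groups rose alike, say so, note that no extra drug effect was detected, and name the vehicle-soaked sponge as a likely cause alongside surgery. Explain that those cohorts cannot apportion the two.

9. Remeasure the implant effect for each new product or site, particularly the enclosed disc space, because the underlying evidence is small in scope. Include saline-soaked sponges to distinguish collagen from acidic buffer, and drug without sponge to examine interaction.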